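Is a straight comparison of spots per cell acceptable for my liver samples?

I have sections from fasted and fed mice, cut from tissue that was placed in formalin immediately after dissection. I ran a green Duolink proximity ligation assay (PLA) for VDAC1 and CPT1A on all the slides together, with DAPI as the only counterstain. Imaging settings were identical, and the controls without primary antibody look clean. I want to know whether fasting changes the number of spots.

Yes, compare them in the usual way. Mitochondrial PLA counts can come out too low when living cells are loaded with MitoTracker Red CM-H2XRos before fixation, and in that case you would count on parallel, unstained samples. Your tissue went directly into fixative and received only DAPI as a counterstain, so that source of loss is absent.

Image the same depth in every section, apply a common threshold based on your negative controls, and divide spots by nuclei. Then compare the groups, treating each mouse as one replicate.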